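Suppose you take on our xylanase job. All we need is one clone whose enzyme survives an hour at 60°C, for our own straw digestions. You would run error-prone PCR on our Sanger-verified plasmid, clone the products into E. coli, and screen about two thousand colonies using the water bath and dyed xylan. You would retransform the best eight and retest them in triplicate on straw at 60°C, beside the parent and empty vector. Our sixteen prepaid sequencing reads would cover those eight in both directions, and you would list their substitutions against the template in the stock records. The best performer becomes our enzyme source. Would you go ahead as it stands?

The required product is one clone whose enzyme works after an hour at 60°C, so each risk matters only insofar as it could lead to choosing a clone that fails in use.

Two thousand colonies sample only part of the possible substitutions, and the library might contain no adequate variant. That depends on how far the parent falls short, which is not stated. Still, stabilizing substitutions are common enough to make this a reasonable first round, and an hour in the water bath followed by dyed xylan tests the desired property directly. An empty result would be obvious and fairly cheap.

A screening hit could instead reflect uneven heating, a dense culture or a host mutation. Retransformation and triplicate testing remove such accidents, while the empty vector accounts for background from the host and straw. Activity on dyed xylan might transfer poorly to real material, but the final comparison uses straw at the working temperature, beside the parent. A clone could also win partly through higher expression. That would complicate a claim about intrinsic stability, but a clone that passes the heat screen and digests straw best is still a useful enzyme source.

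Finally, all sixteen reads go to the variants, leaving none for the parent. If the stock record were wrong, an inherited difference could be listed as a new substitution. However, the plasmid is already Sanger-verified, and any such difference would stand out by appearing in all eight clones. Paired reads should cover a typical xylanase gene, and even a gap in the sequence would not alter a choice made on performance.

The remaining risk is mainly that one round yields no sufficiently stable enzyme, which the screen itself will reveal. The job should go ahead as it stands.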